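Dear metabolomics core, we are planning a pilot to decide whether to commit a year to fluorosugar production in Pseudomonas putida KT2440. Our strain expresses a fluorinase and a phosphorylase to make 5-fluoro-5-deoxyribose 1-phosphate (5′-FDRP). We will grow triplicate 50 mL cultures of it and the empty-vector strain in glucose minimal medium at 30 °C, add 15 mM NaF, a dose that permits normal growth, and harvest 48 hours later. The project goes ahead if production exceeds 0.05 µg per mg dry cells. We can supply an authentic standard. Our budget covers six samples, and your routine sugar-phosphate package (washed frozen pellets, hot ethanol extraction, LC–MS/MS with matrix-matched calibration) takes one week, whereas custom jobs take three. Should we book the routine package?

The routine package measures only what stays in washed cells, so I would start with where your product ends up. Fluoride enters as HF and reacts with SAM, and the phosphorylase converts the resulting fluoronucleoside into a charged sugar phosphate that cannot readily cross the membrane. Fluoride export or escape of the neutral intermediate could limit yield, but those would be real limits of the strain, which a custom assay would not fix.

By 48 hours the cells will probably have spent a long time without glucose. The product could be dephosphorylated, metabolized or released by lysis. Breakdown would be a real limit on yield, but released product is still product, and we would discard it. Does normal growth exclude release? Optical density can look normal while some cells leak, and whatever they lose has two days to accumulate. So a low pellet reading could come from either a poor producer or a good one that fails to retain its product.

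That is as far as argument goes. Which fraction dominates had to be measured, and the evidence so far is limited: in fluoride-fed P. putida, 5′-FDRP turns up mostly in the medium, with very little in the cells. Fluoride can damage membranes despite normal growth, although whether this compound leaves by leakage or export is unsettled. Washed pellets could therefore make you abandon a working pathway.

Book the three-week custom job and have cells and medium extracted together, which keeps you at six samples. Divide the total by the dry cell weight in the same culture volume and compare it with 0.05 µg per mg. Ask for calibrants to be added to empty-vector broth before extraction, reaching below that threshold, so that salts and handling losses are accounted for. Freeze a little cell-free medium too, since comparing it with the total would later confirm where your product sits.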